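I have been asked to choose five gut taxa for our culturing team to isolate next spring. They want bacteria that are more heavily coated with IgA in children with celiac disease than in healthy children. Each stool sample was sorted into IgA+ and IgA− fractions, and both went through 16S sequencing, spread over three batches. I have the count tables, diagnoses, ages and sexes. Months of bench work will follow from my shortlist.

The natural first move is to rarefy everything, score coating and rank the group differences. But the score can depend on how unequally a child's two fractions were originally sequenced, even after rarefying. That could put the wrong taxon on my list or hide the right one. Perhaps denoising removes rare variants from the shallower library, and subsampling cannot bring them back. The cause, direction and size are unsettled, so I need to check our own data.

1. Before touching the counts, I will save rel_depth = log2(IgA+ reads / IgA− reads) for each child and plot it by diagnosis and batch. If the diagnoses barely overlap, I must request resequencing or call the comparison confounded.

2. I will rarefy and calculate index = −(log pos − log neg) / (log pos + log neg), where pos and neg are relative abundances plus a pseudocount. Taxa absent from at least 75% of samples in any batch go out.

3. Using PERMANOVA on Euclidean distances between index profiles, I will test rel_depth and batch, then diagnosis after both, permuting within batches.

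4. My ranking will come from index ~ diagnosis + rel_depth + batch + age + sex, fitted per taxon with false discovery rate control.

5. Since the index is far from normal, I will bootstrap the hits. I also want matching directions across batches and agreement with log2(pos/neg) using a half-read pseudocount.

6. I will plot each candidate against rel_depth within diagnoses, and distrust any that disappears after adjustment, among similarly imbalanced samples or without zeros. IgA-negative environmental taxa that vary by batch may be contaminants.

Real coating differences could also produce imbalance, so I will compare rel_depth with sorted cell counts and IgA+ percentages. The team will get adjusted and unadjusted estimates, and fewer than five names if fewer hold up.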